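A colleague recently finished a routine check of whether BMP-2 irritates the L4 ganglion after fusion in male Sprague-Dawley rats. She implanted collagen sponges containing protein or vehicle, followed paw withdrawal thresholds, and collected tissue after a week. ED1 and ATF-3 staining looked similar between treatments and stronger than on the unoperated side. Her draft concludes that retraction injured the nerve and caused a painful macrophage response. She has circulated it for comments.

The draft assigns the macrophages to retraction, but every rat also carried a sponge. Macrophages clear absorbable collagen, and a vehicle-soaked sponge can increase their numbers in ganglia and nerves it probably does not reach physically. ATF-3 makes the surgical explanation persuasive without testing it, because surgery by itself can induce that marker just as strongly and leave fewer macrophages. I recommend the following.

1. Run surgery alone, vehicle sponge and BMP-2 sponge together, with identical exposure. Keep the unoperated side as a baseline, although it cannot stand in for surgery alone.

2. Work out three differences per outcome. Surgery alone minus baseline measures the operation, vehicle sponge minus surgery alone measures the implant, and BMP-2 sponge minus vehicle sponge measures what the drug adds.

3. Judge injury and recruitment separately. Comparable ATF-3 with extra macrophages in implanted rats would mean that retraction is not a sufficient explanation.

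4. Harvest near days 1, 3 and 7 to catch early injury, drug-related inflammatory transcription and later macrophage accumulation, respectively.

5. Express ED1-positive counts per tissue area in the spinal nerve as well as the ganglion. Bulk CD68 mRNA can miss a difference that counting detects.

6. Withhold the word "painful" until the counts are compared with withdrawal thresholds and inflammatory gene expression. Cells that arrive after sensitivity fades, without an inflammatory signature, may be involved in resorption or repair.

If another cohort is impossible, she should report increased macrophages in both implanted groups and no detectable addition from BMP-2. She should identify the vehicle sponge as a probable contributor that cannot be disentangled from the operation here.

The supporting evidence is thin and may not cover other collagen products or implants enclosed in the disc space, so she needs her own estimate. Separating collagen from acidic buffer would take a saline-soaked sponge, and testing a drug–carrier interaction would take BMP-2 without a sponge.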